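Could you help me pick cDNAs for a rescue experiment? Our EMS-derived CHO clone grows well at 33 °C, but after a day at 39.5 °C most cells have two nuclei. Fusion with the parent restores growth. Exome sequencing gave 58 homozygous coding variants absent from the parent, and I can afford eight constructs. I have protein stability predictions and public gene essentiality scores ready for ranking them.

Clones like yours arise in two ways: heat disables a mutant protein that cells always need, or heat makes cells need a protein they have already lost. Your ranking would miss the second kind. Keep nonsense, frameshift and canonical splice variants alongside missense changes, and do not penalize genes scored as dispensable, since those scores usually come from 37 °C. Binucleation suggests failed cytokinesis, so rank all 58 by roles in furrowing, abscission and related cytoskeletal processes. Order the best matches first, covering both conserved missense changes in essential genes and likely nulls regardless of essentiality.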